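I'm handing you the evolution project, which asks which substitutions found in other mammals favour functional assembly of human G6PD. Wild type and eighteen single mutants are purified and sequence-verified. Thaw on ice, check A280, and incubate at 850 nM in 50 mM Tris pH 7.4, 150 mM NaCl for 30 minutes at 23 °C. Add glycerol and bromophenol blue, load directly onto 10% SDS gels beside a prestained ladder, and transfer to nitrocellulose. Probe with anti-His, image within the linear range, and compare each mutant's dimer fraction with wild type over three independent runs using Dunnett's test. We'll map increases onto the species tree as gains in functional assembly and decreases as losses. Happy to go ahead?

Active G6PD consists of noncovalent dimers and tetramers, so the measurement needs to preserve the assemblies present during incubation. Sequence verification and A280 matching reasonably address identity and concentration, while imaging within the linear range guards against saturation. The buffer and temperature are mild enough to raise little concern.

The difficulty begins at loading. Although the samples are unheated and contain no added detergent, they meet SDS in the gel system, which should dissociate and unfold much of the protein. Any surviving dimer band could represent SDS-resistant dimers, disulfide-linked chains formed without reductant, or small aggregates. Functional tetramers could end up in either the dimer or the monomer band.

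Comparison with wild type would help only if every variant survived this treatment in the same proportion. Yet substitutions can change detergent resistance and cysteine exposure independently of assembly. A destabilised mutant might form more disulfide-linked dimer and score as a gain, while a fully active one might dissociate faster in SDS and score as a loss. Unequal transfer of monomer and dimer is a lesser concern, since correcting it would leave this ambiguity intact. These effects could reproduce well across all three runs and then appear on the tree as evolutionary changes.

The plan should not go ahead with this readout, because the risk of misclassifying variants is high, and that judgement is fairly firm. Two changes are warranted. First, replace the blot with a solution measurement, such as sedimentation velocity at 850 nM in the incubation buffer, that distinguishes monomer, dimer, tetramer and aggregate. Second, measure specific activity on the same preparations under matched conditions, including NADP+, which itself influences assembly. Substitutions can then be mapped as likely gains or losses where native assembly shifts and activity supports that interpretation.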